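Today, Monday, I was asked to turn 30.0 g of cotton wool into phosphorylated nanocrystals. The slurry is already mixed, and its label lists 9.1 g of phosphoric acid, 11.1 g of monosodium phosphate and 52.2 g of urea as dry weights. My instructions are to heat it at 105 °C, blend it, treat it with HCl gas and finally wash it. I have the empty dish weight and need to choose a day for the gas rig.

I should reserve the rig for Thursday afternoon and keep curing until the mass has almost stopped falling. Tuesday is tempting, since the cotton will probably look dry and white by then. However, much of the urea will still be there, and undercured material blackens within moments in HCl without any heating. I could not wash that damage out.

My solids total 102.4 g, so losing the urea should leave about 50 g, with a little extra for retained ammonia. I will keep the oven vented and log the net weight three times a day. The linear loss should end near 36 hours, but I must also wait out the labile products, which take until around 55 hours. My dish may run slower, so the curve decides.

I can accept a faintly brown top. I will not leave it in all week, though, as escaping ammonia makes it more acidic and browner.

After blending and letting it reach about 6% moisture, I will test a scrap in the gas, because I have no known safe residue limit to rely on. A black scrap means more curing. Otherwise, the batch gets four hours at about 1.1 bar.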